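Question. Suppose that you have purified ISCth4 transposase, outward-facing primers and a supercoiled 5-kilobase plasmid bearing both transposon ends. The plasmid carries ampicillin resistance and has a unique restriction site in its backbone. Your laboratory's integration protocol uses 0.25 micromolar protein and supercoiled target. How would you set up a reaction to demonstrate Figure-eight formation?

Model answer. The available protocol was developed for a different stage of the pathway. An enzyme's preferences can change between stages, so copying such a protocol risks suppressing the very activity being sought. Carrying supercoiled DNA over from integration to end joining would probably give a blank PCR and a false verdict of inactivity.

For ISCth4, the preferences are opposite: supercoiled target favours integration, while detectable joining calls for linear donor. The reason is not established.

I would therefore digest the plasmid at its backbone site before adding 0.25 micromolar transposase, because cutting afterward cannot recover junctions that never formed. Equal supercoiled donor would serve as a comparison, with one-ended linear donor and a no-protein reaction as controls. I would take a time course, amplify with the outward primers, and sequence clones of the band.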